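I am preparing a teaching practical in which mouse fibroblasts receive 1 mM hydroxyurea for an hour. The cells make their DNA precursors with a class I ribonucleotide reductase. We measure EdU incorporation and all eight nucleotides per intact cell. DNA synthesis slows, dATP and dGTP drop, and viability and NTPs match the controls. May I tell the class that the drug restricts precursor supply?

Yes, you may. Unused dNTPs tend to build up when a drug slows replication while leaving the reductase working. Your fibroblasts depend on a class I enzyme, which hydroxyurea inhibits, so depletion is the expected outcome. With viability and NTPs steady, neither dead cells nor a shifting reference explains the drop.

Divide each treated amount per intact cell by its control value, and present the decreases as restricted supply. Reports on individual dNTPs are mixed, so check all four in your replicates before writing the answer key.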